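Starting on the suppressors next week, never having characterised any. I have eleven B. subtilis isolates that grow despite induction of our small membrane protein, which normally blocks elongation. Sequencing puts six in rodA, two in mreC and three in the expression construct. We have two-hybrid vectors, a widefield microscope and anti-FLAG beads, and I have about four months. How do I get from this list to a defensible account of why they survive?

Your best working hypothesis is that the protein inhibits RodA, and that the suppressors either escape it or make the elongasome more active. First prove that the mutations cause survival. Rebuild each distinct rodA and mreC allele at its native locus in the clean parent, for example with pMiniMAD, and spot tenfold dilutions with and without inducer. Allow a month, and blot to confirm that the inhibitor is still made. The three construct mutants probably just lost expression or function, so set them aside, keeping any stable missense variant as a control.

While cloning, map the changes onto predicted structures. A cluster on one lipid-facing surface of RodA suggests a binding site, whereas changes near its PBP partner or in MreC suggest activation. Identical mutations from one culture may be siblings, so count them once.

In month two, measure growth, width and length, using a membrane stain and about 200 cells from each of three cultures. Escape mutants should look normal uninduced and resist only your protein. Activated mutants may be thinner, and should tolerate other elongation defects, such as partial MreC depletion. Keep magnesium constant, because it rescues many shape mutants. If a functional fluorescent inhibitor visibly follows an elongasome marker, which may be hard to resolve by widefield, check whether it goes diffuse in the mutants while staying intact and equally abundant.

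Spend the remaining time on binding, with two or three representative alleles. Test the inhibitor against RodA, MreC and an unrelated membrane protein by two-hybrid, using a known partner to show that each variant still works. Unchanged colour with full-length proteins can hide a binding defect, so if the changes cluster in one helix, also test the inhibitor's transmembrane segment, provided it is stable and localises alone. Then check that FLAG-tagged inhibitor still blocks growth and pull it down from membranes solubilised in 1% DDM, alongside an untagged control. You will need a functional tag on RodA, so start that strain now. If binding is undetectable even for wild type, try crosslinking, or rest the case on genetics.

Lost binding or recruitment with otherwise normal cells supports escape, while retained binding in Bacillus with broader resistance supports activation. You may well find both, and either is defensible without claiming direct contact, which would need purified proteins or site-specific crosslinking.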